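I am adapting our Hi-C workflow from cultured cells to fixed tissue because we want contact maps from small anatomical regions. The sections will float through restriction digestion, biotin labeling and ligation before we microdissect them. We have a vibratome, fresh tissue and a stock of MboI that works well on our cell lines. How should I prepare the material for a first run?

The usual instinct is to cut at 50–100 µm and permeabilize gently, which protects the sections but can leave their chromatin largely undigested. Plan around enzyme access instead, with sections about 10 µm thick.

Firm up small blocks with 4 h in 1% paraformaldehyde at 17°C, followed by glycine. Section at 8–10 µm in ice-cold PBS, then lyse on ice with 0.2% Tween-20 for 20 min. This fixation lets thin sections endure the next step, 1 h in 1.2% SDS at 65°C. Follow with 15 min in 1% Triton X-100, overnight MboI and a 2 h biotin fill-in, all at 37°C. Finish with 8 h of ligation at 25°C.

The evidence for the thickness limit covers only mouse liver, one fixation and one restriction enzyme. Include a thickness series in your first run, and look for DNA that shortens with MboI and regains its size on ligation. Micrococcal nuclease cannot stand in, because it succeeds in sections too thick for MboI.

Finally, collect two nuclear profiles per cell equivalent, since many nuclei will be cut through.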